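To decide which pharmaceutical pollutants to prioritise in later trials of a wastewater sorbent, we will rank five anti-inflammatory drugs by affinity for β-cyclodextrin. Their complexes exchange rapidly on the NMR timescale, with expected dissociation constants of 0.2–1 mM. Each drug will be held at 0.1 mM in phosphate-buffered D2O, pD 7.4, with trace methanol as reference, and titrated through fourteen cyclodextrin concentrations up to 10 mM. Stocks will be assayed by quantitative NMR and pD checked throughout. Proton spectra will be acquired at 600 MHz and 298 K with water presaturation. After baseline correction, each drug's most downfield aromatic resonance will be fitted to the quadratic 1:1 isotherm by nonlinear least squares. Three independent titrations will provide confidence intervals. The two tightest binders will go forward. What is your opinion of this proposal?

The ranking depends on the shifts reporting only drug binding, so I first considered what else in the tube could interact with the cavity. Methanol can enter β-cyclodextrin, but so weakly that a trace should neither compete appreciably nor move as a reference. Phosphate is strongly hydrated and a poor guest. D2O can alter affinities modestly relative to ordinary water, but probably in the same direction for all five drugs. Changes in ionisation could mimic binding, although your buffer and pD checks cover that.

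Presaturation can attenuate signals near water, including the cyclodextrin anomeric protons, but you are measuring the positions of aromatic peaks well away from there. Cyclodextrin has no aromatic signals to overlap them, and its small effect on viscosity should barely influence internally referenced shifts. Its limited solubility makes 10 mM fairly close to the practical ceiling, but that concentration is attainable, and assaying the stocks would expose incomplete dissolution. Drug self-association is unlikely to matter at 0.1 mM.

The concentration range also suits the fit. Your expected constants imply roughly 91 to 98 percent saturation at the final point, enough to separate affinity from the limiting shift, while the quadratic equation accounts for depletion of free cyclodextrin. That leaves the assumption that one proton speaks for the whole drug. It seems safe because, in fast 1:1 exchange, every proton follows the same bound fraction. What theory does not predict, but a small body of experimental data indicates, is that apparent constants can differ between protons enough to reverse a ranking, especially when shifts are small. Within your fivefold range, picking the most downfield peak could decide the winners.

I would collect the same spectra but fit every resolved, nonexchanging drug proton separately. Where large, saturating shifts agree, rank by a globally fitted constant for each drug; report conflicting ones individually. Then drop each proton in turn, accepting the top two only if they remain ahead.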